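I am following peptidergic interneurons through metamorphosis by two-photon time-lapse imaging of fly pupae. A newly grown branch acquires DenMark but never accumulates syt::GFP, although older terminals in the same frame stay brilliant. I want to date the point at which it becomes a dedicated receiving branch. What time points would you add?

First establish whether it only receives. Those brilliant terminals show that your optics work, but syt::GFP may be reporting their peptide-filled dense-core vesicles while missing clear-vesicle synapses on the new branch. Extra frames would share that blind spot.

Repeat the series with nsyb::GFP, and stain stage-matched pupae for the peptide. Peptide-free nsyb::GFP puncta on the branch suggest that it also sends signals. Because the reporters' preferences are only inferred, confirm output synapses ultrastructurally at a late stage. Call the branch input only if both reporters stay absent.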